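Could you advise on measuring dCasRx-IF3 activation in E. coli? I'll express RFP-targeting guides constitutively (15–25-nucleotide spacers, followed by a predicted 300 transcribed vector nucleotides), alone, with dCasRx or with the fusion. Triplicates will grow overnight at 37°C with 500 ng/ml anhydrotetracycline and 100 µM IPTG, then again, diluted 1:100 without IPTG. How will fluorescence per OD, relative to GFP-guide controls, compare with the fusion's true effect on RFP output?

dCasRx grips the direct-repeat hairpin of its guide and uses the adjoining spacer to pair with the target RNA. In the fusion, this holds IF3 near the transcript's initiation region, where it can favour translation. Recognition depends on the repeat and spacer, so extra sequence downstream would generally hang outside the complex or be trimmed by host nucleases.

Could the predicted 300-nucleotide tail nevertheless create an apparent activation? It would have to raise RFP only when the spacer targets RFP and only when IF3 is attached. The GFP guides carry the same tail, so its general effects on burden or expression divide out. Any antisense or stabilising action of the tailed RFP guide would appear in the guide-only cultures, and any effect of protein binding would appear with unfused dCasRx. The tail could make some guides less abundant or less well folded, but that would change how much activation those constructs really produce, which the fluorescence would report faithfully.

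Your ratio should therefore be close to the fusion's true effect on RFP output with these guides and conditions. Subtract medium and cell autofluorescence, divide by OD in the linear range, and normalise each RFP guide to the GFP guide in the same protein background. A rise with the fusion beyond that seen with guide alone or dCasRx can be credited to the tethered IF3, and you do not need to rebuild the guide plasmid first.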